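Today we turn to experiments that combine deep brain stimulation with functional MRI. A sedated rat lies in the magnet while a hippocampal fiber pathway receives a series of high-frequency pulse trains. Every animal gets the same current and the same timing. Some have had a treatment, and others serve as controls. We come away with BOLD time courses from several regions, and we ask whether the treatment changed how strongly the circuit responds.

Identical stimulation, however, can produce two brain states. About half the time, the opening hippocampal response long outlasts the train, which suggests afterdischarges, and even much later hippocampal responses are bigger.

Call the amplitude gap between states D. If your groups contain afterdischarge fractions p1 and p2, straightforward averaging shifts their difference by (p1 − p2) × D. With eleven rats per group, luck typically contributes a fifth of D, in either direction, and your variance grows too.

Therefore, classify before you average. Working blind, on traces that preserve sustained signal, measure how long that opening response takes to recover. If the times form two clusters, divide the sessions there, and carry the label to all regions. Next, average the late plateau trains into one value per animal and region. Finally, compare treated with control animals in the same state.

Treatment may itself change the state, biasing that comparison, so always present state counts and the unsplit analysis. And remember that this comes from small samples under medetomidine. Check it with field recordings when you can.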